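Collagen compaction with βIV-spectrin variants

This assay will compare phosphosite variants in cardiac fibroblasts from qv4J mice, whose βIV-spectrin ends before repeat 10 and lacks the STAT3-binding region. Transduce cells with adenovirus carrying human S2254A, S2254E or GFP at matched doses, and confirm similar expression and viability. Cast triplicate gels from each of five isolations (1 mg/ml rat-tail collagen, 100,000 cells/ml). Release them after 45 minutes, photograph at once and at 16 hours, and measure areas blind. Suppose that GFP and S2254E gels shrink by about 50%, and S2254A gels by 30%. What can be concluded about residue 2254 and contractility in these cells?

A qv4J fibroblast begins with a truncated spectrin that cannot hold STAT3, and transduction gives it a variant that supplies the missing region. The remaining fragment could compete for partners, making the result peculiar to this model. However, it is present in every arm, and it lacks both the STAT3-binding region and residue 2254. To create the difference, it would have to interact differently with two constructs that differ at one residue, which would still be an effect of that residue. It limits extrapolation to normal fibroblasts but does not undermine the comparison in these cells.

The cell is then detached, rounds up and spends 45 minutes in setting collagen. After release, it spreads and pulls on a soft, floating matrix for hours. This transfer could relax the state established in culture, but the construct continues to be expressed, and the contractile proteins already made do not vanish during a brief transfer. All arms undergo the same handling, and a reset would tend to erase a difference rather than produce one.

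Over the next 16 hours, unequal growth or survival could change the number of cells pulling. If compaction scaled roughly with number, the S2254A gels would need about 40% fewer cells throughout the assay. With matched seeding and viability, and little division in floating collagen over this period, that is unlikely.

The result therefore supports the conclusion that residue 2254 influences contractility, measured as collagen compaction, in qv4J fibroblasts. The non-phosphorylatable S2254A reduces shrinkage from about 50% to 30%, whereas the phosphomimetic S2254E gives no reduction relative to GFP. This is consistent with phosphorylation at the site relieving spectrin's restraint on contraction. The substitutions do not themselves demonstrate phosphorylation or STAT3 involvement, and a wild-type construct would be needed to show which variant the native serine resembles.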